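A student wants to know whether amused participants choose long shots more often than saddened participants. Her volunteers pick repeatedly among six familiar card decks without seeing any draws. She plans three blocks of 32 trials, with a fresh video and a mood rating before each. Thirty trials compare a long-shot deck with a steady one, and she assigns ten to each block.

**What might this schedule cost her?** She could lose a third to a half of the effect, because mood's influence on choices can shrink across blocks despite fresh videos.

**What should she change?** She should put all 30 key comparisons in block one and preregister its group contrast as primary.

**Would strong ratings after every video justify her original plan?** No, ratings can keep responding while the behavioral effect fades. Evidence on the fading rate is sparse, so she should plot group differences in pilot choices by block.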